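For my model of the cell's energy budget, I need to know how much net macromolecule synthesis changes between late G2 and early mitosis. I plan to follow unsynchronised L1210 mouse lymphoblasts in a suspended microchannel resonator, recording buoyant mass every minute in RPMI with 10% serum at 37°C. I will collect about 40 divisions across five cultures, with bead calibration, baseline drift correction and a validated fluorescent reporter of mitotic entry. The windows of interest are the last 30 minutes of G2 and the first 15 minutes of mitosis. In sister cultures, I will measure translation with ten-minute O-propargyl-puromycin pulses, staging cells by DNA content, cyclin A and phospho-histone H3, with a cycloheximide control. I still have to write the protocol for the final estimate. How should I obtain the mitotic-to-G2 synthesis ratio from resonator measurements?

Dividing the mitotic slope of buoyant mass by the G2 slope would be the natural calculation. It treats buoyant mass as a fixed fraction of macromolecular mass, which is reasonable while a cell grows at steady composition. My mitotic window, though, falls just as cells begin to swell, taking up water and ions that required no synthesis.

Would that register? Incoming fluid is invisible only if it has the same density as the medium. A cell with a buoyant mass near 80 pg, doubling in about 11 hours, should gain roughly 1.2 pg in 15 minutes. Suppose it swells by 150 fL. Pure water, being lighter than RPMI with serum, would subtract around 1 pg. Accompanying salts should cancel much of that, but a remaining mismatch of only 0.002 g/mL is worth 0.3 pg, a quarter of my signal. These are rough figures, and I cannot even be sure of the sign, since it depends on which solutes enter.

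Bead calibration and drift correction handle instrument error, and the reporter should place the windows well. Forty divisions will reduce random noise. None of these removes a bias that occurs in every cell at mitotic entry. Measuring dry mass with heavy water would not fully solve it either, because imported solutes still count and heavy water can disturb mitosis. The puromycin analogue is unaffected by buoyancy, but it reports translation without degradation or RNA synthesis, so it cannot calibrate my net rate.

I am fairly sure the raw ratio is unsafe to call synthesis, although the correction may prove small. Any calculated correction would rest on the very density I do not know, so what would the slope be in a cell that did not swell? Since ion uptake draws the water in, inhibiting that transport should let me measure it directly.

I will split the recordings between vehicle and EIPA, which blocks the exchange of sodium for protons. The dose has to be established in practice, starting at 10 µM from one to four hours before mitosis onwards. It must pass two checks. Volume measurements must show that swelling is suppressed, and puromycin labelling must show that G2 and early mitotic translation match vehicle. Otherwise I could be leaving the artefact in place or removing real synthesis along with it.

With those satisfied, my estimate will be each inhibited cell's mitotic slope divided by its G2 slope, both normalised to mean mass in their windows, averaged with uncertainty across cultures. Any excess in vehicle cells will be reported as associated with swelling and kept out of the model's synthesis term.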